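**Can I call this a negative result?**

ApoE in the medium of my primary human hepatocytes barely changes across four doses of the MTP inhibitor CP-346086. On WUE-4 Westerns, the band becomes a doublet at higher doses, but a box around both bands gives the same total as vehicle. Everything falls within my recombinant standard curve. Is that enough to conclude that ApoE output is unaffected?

**Top answer**

Band intensity arises from both protein amount and antibody recognition. MTP inhibition can shift hepatocyte ApoE toward slower, sialylated forms that WUE-4 detects poorly even on denaturing blots. Your flat totals could conceal a rise, despite the standards and wide box.

Incubate matched, SDS-free portions of every dose and vehicle with or without neuraminidase for one hour at 37°C. Run partners side by side, checking that the doublet collapses and signals remain linear. Rebuild the dose curve from digested lanes. No general correction factor is established, so until then report only unchanged immunoreactivity.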